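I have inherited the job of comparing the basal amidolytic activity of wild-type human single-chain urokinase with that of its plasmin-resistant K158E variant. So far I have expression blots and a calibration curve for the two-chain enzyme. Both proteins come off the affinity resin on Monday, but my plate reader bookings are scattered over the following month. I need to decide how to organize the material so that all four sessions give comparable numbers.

Most people would protect the wild type and simply refrigerate the mutant. But urokinase appears to cut after residue 158 even when it is glutamate, so I could end up calling accumulated two-chain enzyme "basal activity." I will keep both proteins in PBS, pH 7.4, with 10 mM benzamidine from the end of dialysis. At each booking, I will strip the inhibitor from one aliquot of each by size exclusion and measure at once. Protection for a whole month is unverified, so I will check later rates against fresh ones.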